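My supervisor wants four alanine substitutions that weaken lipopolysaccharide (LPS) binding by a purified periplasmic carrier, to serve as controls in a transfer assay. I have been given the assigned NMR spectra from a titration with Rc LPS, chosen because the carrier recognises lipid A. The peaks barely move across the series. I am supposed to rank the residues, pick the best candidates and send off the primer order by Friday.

First I must redo the titration with smooth LPS, whose O-antigen aids dispersal. Poorly soluble rough Rc LPS may have left the carrier unoccupied, so I could be ranking noise. I will step from 0.1 to about 0.8 mg/mL without detergent, checking intensities against free protein throughout. Wholesale fading around 0.2–0.5 mg/mL would suggest micelle binding and would nominate no individual residues. Small, nonsaturating shifts can guide my substitutions. Because this has little testing beyond one transport system, I will order primers only for positions that cluster structurally.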